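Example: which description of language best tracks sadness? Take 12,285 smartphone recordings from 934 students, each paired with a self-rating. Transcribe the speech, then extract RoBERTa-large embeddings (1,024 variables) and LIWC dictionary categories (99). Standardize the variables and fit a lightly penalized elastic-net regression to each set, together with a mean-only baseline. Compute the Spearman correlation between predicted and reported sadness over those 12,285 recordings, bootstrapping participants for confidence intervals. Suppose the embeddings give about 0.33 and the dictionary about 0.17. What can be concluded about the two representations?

Your transcription step may drop hesitations and mishear words, but both representations inherit the same text, so it is unlikely to create this gap. Standardizing is harmless in itself. The fitting step, however, does more than find sadness: it also fits noise, and you then score the models on the very recordings used to train them.

With light penalization, the variance explained by chance is roughly the number of predictors divided by the number of observations. That is 1,024/12,285, or 8%, for the embeddings and 0.8% for LIWC. Treating Spearman and Pearson correlations as similar, pure noise would give about 0.29 and 0.09. Your gap of 0.16 is about the size this artefact produces. A rough adjustment for predictor count leaves correlations near 0.17 and 0.15. Shrinkage reduces the inflation somewhat, while repeated recordings may add to it, because embeddings can recognize a student's style and learn their usual rating.

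The safeguards don't remove this. Bootstrapping participants puts an interval around the inflated value, and the mean-only baseline has almost no capacity to overfit.

You therefore cannot conclude that embeddings track sadness better. The numbers are compatible with both carrying weak, similar signal, and I would expect much of the gap to disappear on new students. Rerun with cross-validation split by participant, doing scaling and penalty tuning inside the training folds, then bootstrap the paired difference in held-out correlations. Any advantage surviving that would be real, regardless of variable count.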